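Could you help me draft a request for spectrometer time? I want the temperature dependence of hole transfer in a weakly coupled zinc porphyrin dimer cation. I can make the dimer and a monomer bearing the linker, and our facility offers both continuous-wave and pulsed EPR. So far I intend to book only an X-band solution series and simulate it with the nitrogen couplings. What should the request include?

Add frozen-solution ¹H ENDOR of both compounds, such as Q-band Mims at 80 K. Nitrogen-only exchange fits can be poor for these cations, even when halved nitrogen couplings and monomer widths match at room temperature. The culprit might be the hopping's modulation of unresolved protons, or merely their absent static broadening.

Simulate the ENDOR with distributed point-dipole tensors. DFT overloads the linker with spin, so retain its pattern within each fragment and fit the porphyrin's share. Exchange the five largest isotropic proton couplings with the four nitrogens per site. The fits improve, which is a weaker claim than saying the rates do.

You can take the residual width from the monomer at each temperature, using the same model at 10⁻¹⁰ MHz, and then vary only the dimer's rate. Bound it at a 5% rise in root-mean-square deviation, remembering that this leaves out coupling errors.

Confirm localization by comparing near-infrared bands. Book the X-band series for about 225 to 298 K, include a delocalized dimer of similar size, and drop any temperature at which that control broadens.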